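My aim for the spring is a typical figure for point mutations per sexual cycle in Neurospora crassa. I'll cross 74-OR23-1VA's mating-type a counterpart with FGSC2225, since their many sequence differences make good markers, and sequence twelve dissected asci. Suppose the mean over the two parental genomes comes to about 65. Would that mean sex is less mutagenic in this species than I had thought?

No, I should expect something like that from this pairing. FGSC2225's genome shows very little repeat-induced point mutation (RIP) even beside a proficient partner, gaining around 5 mutations a cycle. A mean of 65 would then hide about 125 in the other genome, close to the proficient average of roughly 135.

So I'll use flanking markers to trace each mutation to its parent, and check each parent's well-covered repeats for clustered C-to-T or G-to-A changes. If FGSC2225 has almost none across the asci, I'll list it separately and quote the partner's own count per ascus, without halving.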